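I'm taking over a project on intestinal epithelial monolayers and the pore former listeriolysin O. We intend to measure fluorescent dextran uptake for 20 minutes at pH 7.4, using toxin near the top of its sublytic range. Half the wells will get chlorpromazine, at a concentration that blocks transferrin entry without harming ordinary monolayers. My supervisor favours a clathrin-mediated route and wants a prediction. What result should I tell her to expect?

The decisive wells will be the only ones carrying two burdens on the same membrane, and all my assurances of safety concern one burden at a time. A barrier that survives either can give way under both. Once it does, finding a tracer inside no longer tells me how intact cells take it up.

If she's right and the cells stay sealed, dextran uptake should fall. If chlorpromazine makes them more vulnerable to the pores, dextran might seep in or be swallowed during repair, leaving the signal level or even higher. We would then reject her route for the wrong reason.

I can't assume that this happens with listeriolysin O in epithelium. My grounds for suspicion come from glia, where chlorpromazine inhibits endocytosis triggered by a little pneumolysin, but at larger doses adds cytotoxicity and fails to inhibit.

I'll tell her to expect a fall only if the pair proves harmless together. To find out, I'll dilute the toxin stepwise well below our intended dose, running vehicle, chlorpromazine, toxin and both side by side. Propidium iodide counts during the 20 minutes should expose any sensitization. I need a dose with clear stimulation, less than about 5% permeabilized cells and no excess in the combination. If there isn't one, I'll try dynasore under the same checks.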